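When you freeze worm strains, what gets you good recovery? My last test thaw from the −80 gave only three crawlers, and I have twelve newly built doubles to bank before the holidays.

Freshly starved L1s and L2s and slow cooling matter most. Use two or three clean 6 cm plates per strain, about a day after the food runs out. Wash off in S buffer, mix with an equal volume of S buffer containing 30% glycerol, and put 1 ml aliquots at −80 in a closed Styrofoam box.

Three crawlers usually means the wrong stages or cooling too fast. Worms also settle quickly, so mix between aliquots and thaw the whole vial, plating as soon as it melts.

Chunk all twelve now, with extra plates for sickly doubles. Freeze four or five vials each and test one after a few days, looking for dozens of survivors that go on to lay. Keep Parafilmed backup plates at 15 °C until each strain passes.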